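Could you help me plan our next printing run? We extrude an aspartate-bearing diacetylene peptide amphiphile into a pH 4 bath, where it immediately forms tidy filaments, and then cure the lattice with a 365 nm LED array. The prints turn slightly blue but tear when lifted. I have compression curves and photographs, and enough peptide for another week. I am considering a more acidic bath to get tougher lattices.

Hold off on the extra acid, because the bath that shapes your filaments may also be hindering their cure. Protonating carboxylates promotes gelation, but diacetylenes seem to need a specific alignment that tighter association can spoil. A liquid ink may polymerize much better.

Spend the first day away from the printer. Dissolve the peptide at about 5 mM without added salt, taking pH 7 as your reference, and prepare portions at pH 4, 5 and 9 too. Expose them under your own array, taking spectra from 30 seconds to an hour. Subtract each unexposed spectrum and rank the areas between 400 and 700 nm, then narrow in on the best pH. The case for neutrality comes from one glutamate-bearing molecule, so yours could differ.

If the winner is liquid, let a separate matrix hold the shape. Try 50 mM amphiphile in 10% multiarm PEG, with everything adjusted to that pH and the cross-linker added last. Let it set before curing. Confirm in cast pieces that irradiation raises the modulus beyond a nonpolymerizing control, then adapt the mixture for printing.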